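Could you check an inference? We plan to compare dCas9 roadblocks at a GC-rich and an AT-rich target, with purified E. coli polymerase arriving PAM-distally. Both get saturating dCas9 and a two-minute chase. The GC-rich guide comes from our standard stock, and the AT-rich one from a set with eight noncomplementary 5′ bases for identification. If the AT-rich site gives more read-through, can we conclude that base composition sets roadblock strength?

Not yet, because your two barriers also differ at the edge where they get pulled apart. A strand that is already free there is probably easier to start peeling, however fully the site was occupied beforehand.

Your identification bases hang from the end that polymerase displaces first. They push the AT-rich site towards more read-through, so you could credit composition with a difference made by the label.

An unpaired 5′ tail weakens dCas9 against PAM-distal transcription. The extensions that strengthen it are those that pair with the displaced DNA strand and bridge the bubble, so neither kind is neutral. Remake the AT-rich guide without its tail and compare the two unmodified guides, with GreB held constant. Run the tailed version alongside to measure what those eight bases contribute.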